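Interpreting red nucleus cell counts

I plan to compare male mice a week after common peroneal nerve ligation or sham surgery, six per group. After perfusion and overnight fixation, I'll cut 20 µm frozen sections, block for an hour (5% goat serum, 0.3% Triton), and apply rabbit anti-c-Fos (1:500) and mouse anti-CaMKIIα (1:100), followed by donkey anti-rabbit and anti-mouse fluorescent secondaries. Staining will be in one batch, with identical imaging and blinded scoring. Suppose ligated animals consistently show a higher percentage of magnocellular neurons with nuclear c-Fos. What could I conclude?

The first thing to consider is whether anything in the staining could mimic nuclear c-Fos. Fixation adds autofluorescence, Triton exposes intracellular sites to nonspecific binding, and large neurons can contain lipofuscin. To explain your result, though, that background would have to look nuclear and be consistently stronger after ligation. Lipofuscin is cytoplasmic, and the rest should affect both groups similarly in one batch. Goat serum is also a workable block here, since neither donkey secondary is directed against goat IgG. Background is therefore an unlikely explanation.

Your anti-mouse secondary will recognise endogenous mouse IgG as well as the CaMKIIα antibody. Perfusion removes most of that IgG, and a peripheral ligation is unlikely to flood midbrain neurons with it. Any residue should be mainly vascular and in the CaMKIIα channel, so it would not create rabbit c-Fos staining. A section without primaries will show how much there is before you score double labelling.

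The more meaningful limit is biological. The common peroneal nerve carries motor as well as sensory fibres, and the magnocellular red nucleus helps control limb movement. Altered gait, guarding or proprioception could each plausibly contribute as much as pain does. These would still be real consequences of ligation, so they limit the explanation without undermining the difference.

You could conclude that, one week after ligation, a greater proportion of magnocellular red nucleus neurons express c-Fos than after sham surgery, consistent with increased recent activity or activity-related plasticity. I would expect the clearest effect contralateral to the injury, so report the sides separately. If double labelling shows the increase in CaMKIIα-positive cells, you can attribute it to that putatively excitatory population. Showing that these neurons cause or modulate pain would require manipulating them and measuring both sensory and motor behaviour.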